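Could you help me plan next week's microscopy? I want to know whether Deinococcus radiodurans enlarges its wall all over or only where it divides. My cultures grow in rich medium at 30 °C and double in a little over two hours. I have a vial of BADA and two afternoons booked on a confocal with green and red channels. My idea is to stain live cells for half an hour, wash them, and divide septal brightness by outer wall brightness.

That ratio would mislead you. In this species, such a pulse leaves septa essentially dark even while they grow. Use the contrast to follow each region's expansion instead.

Give exponential cells 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, and wash. The membrane stain is essential for seeing the septa. Image a sample immediately, checking the separate channels for green outer walls and red-only partitions. Evidence for this pattern is limited, so confirm it yourself.

Incubate the remainder for one measured doubling, then image a fresh sample, since repeated two-laser exposure can stop growth. Check that doubling is normal and that the green boundaries remain distinct, because the label must stay put.

At each time, select 40–50 newly separated, symmetric pairs without fresh ingrowth, across independent cultures. First measure one cell's green wall and red-only septum. Afterward, measure both kinds of wall around a daughter pair's exterior, omitting its new septum. Compare each length between times by Mann–Whitney test. Longer green stretches indicate peripheral growth, and longer red-only stretches indicate septum-derived growth.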